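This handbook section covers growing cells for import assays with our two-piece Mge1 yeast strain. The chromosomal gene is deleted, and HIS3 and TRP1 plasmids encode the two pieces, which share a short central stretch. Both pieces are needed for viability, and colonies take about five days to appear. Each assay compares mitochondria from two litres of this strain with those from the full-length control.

1. Omit histidine and tryptophan from all plates and liquid cultures. Viability alone cannot preserve both plasmids, because recombination through the shared stretch can rebuild a self-sufficient gene.
2. Keep that selection during the final expansion. Even one night in YPD can let fast revertants spread and understate the import defect.
3. Scale up the volume when yield is low, since richer medium would lift selection.
4. Blot every preparation for both pieces beside the control, discarding any with full-length protein. Reversion is poorly quantified, and some recombinants could retain both markers.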